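A fluorescent reporter is meant to show which root cells use a gene. Plant biologists direct the red protein mCherry into an internal compartment to keep it at home, but some can remain free and slip into neighbouring cells, which then seem to use the gene too.

Radioactive metal labels are meant to follow injected cells through an animal. Dying cells release the metal, which settles in bone and suggests that cells have gathered there. A metal-binding drug, given throughout imaging, helps to flush it out. In both cases, a durable label stops representing its source.

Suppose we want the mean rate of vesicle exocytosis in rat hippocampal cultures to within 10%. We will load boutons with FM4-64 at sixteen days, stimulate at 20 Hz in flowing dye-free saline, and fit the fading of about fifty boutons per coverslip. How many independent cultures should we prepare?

This plan also trusts a label to share its carrier's fate. Any label that outlasts the original state exaggerates that state's persistence, and replication cannot average the error away. Here, like metal outlasting a cell, dye can remain after its vesicle has fused. If only half escapes per fusion, more cultures will merely sharpen an estimate that is about half the truth.

FM4-64 tracks exocytosis only if it escapes before the membrane is retrieved, which perfusion does not guarantee. Laboratories disagree about the problem, so begin with a pilot. Keep the dye scavenger Advasep-7, at about 1 mM, flowing through the wash, baseline and train. Confirm that FM2-10, which leaves membranes faster, destains no faster in that solution. Then calculate your sample size from the variation between cultures under those conditions.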